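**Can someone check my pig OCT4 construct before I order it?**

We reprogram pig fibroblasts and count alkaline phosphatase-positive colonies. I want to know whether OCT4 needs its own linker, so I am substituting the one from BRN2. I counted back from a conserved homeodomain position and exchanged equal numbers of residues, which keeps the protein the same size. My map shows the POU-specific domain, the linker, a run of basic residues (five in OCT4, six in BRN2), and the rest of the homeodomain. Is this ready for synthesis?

**Best answer**

Check the downstream cut first. Counting back far enough to keep OCT4's five basic residues leaves the first of BRN2's six on the linker side. Your chimera would therefore have a new linker and an extra positive charge beside a DNA-binding element. One such residue may turn a partly active factor into an inactive one, making the linker look essential. Unchanged protein size is no protection, and alignment software can make the same assignment.

I would redesign it this way.

1. Superimpose structures or models of the parents. Begin the swap after the last structurally equivalent residue of the POU-specific domain.
2. Highlight the complete run of arginines and lysines in each parent separately, including any that precede the annotated homeodomain.
3. Line up both ends of the two runs, leaving a one-residue gap inside OCT4's.
4. Stop the BRN2 segment just before its run, and resume OCT4 at the first residue of its own. This is the step that matters most. If the protein changes length, let it.
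5. Translate the finished construct and read through both joins. The cluster should have OCT4's exact sequence, length and charge. If you count six basic residues, move the cut.
6. If reasonable alignments disagree about that first BRN2 residue, order versions with and without it. A third with a neutral residue there helps distinguish charge from spacing.

Run the versions alongside wild-type OCT4 at matched expression, and blame the linker only for the loss they share. If your answer differs from a published swap, compare the exact junctions before invoking a species difference.

The evidence for this comes from one paralog pair in mouse cells, and it does not show whether charge or spacing is responsible. Your own variants will tell you how much the boundary matters in pig.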